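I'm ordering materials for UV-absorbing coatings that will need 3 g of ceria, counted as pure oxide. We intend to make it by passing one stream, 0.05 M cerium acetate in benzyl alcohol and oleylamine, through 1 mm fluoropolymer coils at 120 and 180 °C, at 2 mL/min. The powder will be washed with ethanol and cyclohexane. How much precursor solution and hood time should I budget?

Any such budget assumes that the reactor keeps running, and yours asks a lone liquid to precipitate a powder and also flush it through a fine bore. Deposits in that situation tend to build on themselves, so running time is set by obstruction, however much feed remains. Your ceria mixture does choke hot tubing this way. You could buy plenty of reagent and still have too little oxide to coat anything.

Base the order on a reactor with water boiling in it. Tee in the water, unheated, at 1.5 mL/min, and use 3 m for each hot stage and another 3 m for cooling. Omit any back-pressure regulator, and secure the free outlet in a vented receiver behind the hood shield. The steam is probably what averts clogging, by keeping the droplets of reaction mixture on the move.

Expect around 16 mg of powder per minute. About a fifth is water, ligand and carbonate, which leaves roughly 13 mg of oxide, a correction you should confirm by thermogravimetry. Your 3 g thus needs about four hours and 480 mL of precursor. Since fouling over long runs hasn't been characterized, prepare 600 mL, reserve a full day, and track output with timed fractions.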